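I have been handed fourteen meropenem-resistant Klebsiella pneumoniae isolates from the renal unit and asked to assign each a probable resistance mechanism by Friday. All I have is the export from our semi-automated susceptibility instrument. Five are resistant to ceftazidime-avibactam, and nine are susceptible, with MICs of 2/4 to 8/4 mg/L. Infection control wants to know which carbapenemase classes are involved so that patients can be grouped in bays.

My instinct is to clear the nine of metallo-β-lactamases (MBLs), since avibactam cannot inhibit those. But MBLs need zinc, and standard media can hold too little for some producers to show resistance. Broth microdilution could simply repeat the error.

For now I will list KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss as likelier, with MBLs "less likely, not excluded". What matters most is getting all fourteen tested for NDM, VIM and IMP by PCR or lateral flow, before anyone shares a bay or starts this drug.

If a susceptible isolate is positive, I will tell the clinicians that its MIC is unreliable. Its gene could be broken, though, so I must check activity before blaming zinc. I will incubate 10 µg meropenem disks for four hours in suspensions with and without 5 mM EDTA, then overnight on susceptible E. coli. Inactivation without EDTA, plus a zone at least 5 mm larger with it, indicates an MBL. A serine carbapenemase could mask that difference, and sequencing can reveal a truncated gene.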